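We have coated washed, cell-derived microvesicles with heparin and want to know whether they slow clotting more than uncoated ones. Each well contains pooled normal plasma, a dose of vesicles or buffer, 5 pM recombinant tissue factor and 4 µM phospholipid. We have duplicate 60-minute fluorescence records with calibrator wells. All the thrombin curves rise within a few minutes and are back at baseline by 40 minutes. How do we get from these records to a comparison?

These records arise because thrombin cleaves a fluorogenic substrate, so the slope of fluorescence follows thrombin activity. Thrombin rises as prothrombin is activated and falls as plasma inhibitors capture it. Some ends up bound to alpha-2-macroglobulin, which still cleaves the substrate. Its contribution is estimated from the steady tail of the record, so the analysis needs a finished curve.

That requirement often fails when washed vesicles are the only trigger. Tissue factor pathway inhibitor damps such a weak start, leaving late, unfinished curves that repeat poorly. The remedy there is to block the inhibitor with antibodies, in plasma collected in low-contact-activation tubes so that blanks stay flat.

Here, however, every well receives 5 pM tissue factor and ample phospholipid. The trigger is strong, and the curves finish with time to spare. The usual calculation therefore applies in untreated plasma.

1. Use calibrator wells containing the same plasma to correct for substrate consumption and the inner filter effect.
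2. Differentiate the corrected fluorescence and convert it to thrombin concentration using the calibrator's known activity.
3. Subtract the alpha-2-macroglobulin contribution, as the standard software does from the tail.
4. Read the lag time at the onset of the burst, the peak at its maximum, and the endogenous thrombin potential as the area under the curve.
5. Check that duplicates agree, average them, and divide each result by that of the buffer control on the same plate.
6. Compare coated and uncoated vesicles at matched doses across independent preparations.

A lower peak and smaller area with coated vesicles would indicate anticoagulant activity. The buffer control is expected to give a full curve, since it contains tissue factor too. Blocking antibodies would solve no problem in this experiment, and would remove a natural regulator from the plasma whose response you want to measure.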